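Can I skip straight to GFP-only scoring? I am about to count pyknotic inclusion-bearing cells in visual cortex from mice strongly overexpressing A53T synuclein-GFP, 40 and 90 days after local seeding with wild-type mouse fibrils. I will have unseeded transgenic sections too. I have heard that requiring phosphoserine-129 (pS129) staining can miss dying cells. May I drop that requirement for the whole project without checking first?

No, check first. A minority of GFP inclusions in these mice can lack pS129, often in pyknotic cells, so the requirement may undercount death. But those objects might be real aggregates, engulfed remains or non-fibrillar GFP condensed in a shrinking cell. In the last two cases, GFP-only scoring would overstate inclusion-associated death.

Take a subset of sections, set thresholds on your unseeded tissue, and pick intense, compact GFP objects blind to pS129. Then score pS129 and nuclei, and compare each mouse's pyknotic fraction under both rules. Test the negatives for engulfment and for binding of an amyloid dye spectrally distinct from GFP and DAPI.

Stain for NeuN, GFAP and Iba1 as well. Your 40-day inclusions will be about half neuronal, and your 90-day ones about 90% astrocytic. Neurons survive only about a week with an inclusion, far less than non-neuronal cells, so pooling can mask their loss.

Report both estimates by cell type and time, and try the GFP definition only if the negatives raise the estimate, bind dye and are not engulfed.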